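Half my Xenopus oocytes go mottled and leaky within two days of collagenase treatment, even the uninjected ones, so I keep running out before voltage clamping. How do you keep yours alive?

The likeliest cause is overdigestion, so I'd shorten the collagenase step first. Tease the ovary into small clumps and rock gently in 1 to 2 mg/mL collagenase in calcium-free OR2 at about 20 °C. Check every ten minutes from half an hour onwards and stop when roughly half the oocytes are free, removing remaining follicles with forceps. Wash at least five times, then return them to calcium-containing medium. Each enzyme lot needs its own timing.

Storage is the next suspect. Select evenly pigmented stage V and VI cells and keep them well spaced at 16 to 18 °C in filtered ND96, pH 7.5, with 2.5 mM pyruvate and 50 µg/mL gentamicin. Change the medium and remove dying cells daily, using a wide, fire-polished pipette and keeping them submerged. Cloudy medium suggests infection, so replace the solutions and dishes.

Otherwise, suspect the frog, as quality varies considerably between animals and seasons. To tell these apart, split one ovary into your usual digestion, half that time and a few undigested clumps. If survival improves with less digestion, you have your answer. If everything dies, try another frog or commercially prepared oocytes in fresh medium.

Resting them overnight before injection lets the damaged ones show themselves before you spend cRNA on them.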